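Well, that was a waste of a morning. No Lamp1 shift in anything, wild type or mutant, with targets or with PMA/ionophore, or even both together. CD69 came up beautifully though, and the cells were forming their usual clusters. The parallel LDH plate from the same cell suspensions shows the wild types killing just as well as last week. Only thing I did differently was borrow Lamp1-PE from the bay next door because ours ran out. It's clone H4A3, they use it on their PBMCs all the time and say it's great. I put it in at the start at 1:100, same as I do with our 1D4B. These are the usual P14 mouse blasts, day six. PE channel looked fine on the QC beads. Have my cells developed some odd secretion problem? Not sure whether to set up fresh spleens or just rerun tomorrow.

It's almost certainly the antibody. H4A3 is raised against human LAMP1, which is why it works on their PBMCs, and it isn't a dependable stain for mouse cells. Your usual 1D4B is the anti-mouse clone. Your wild types killed normally from the same suspensions, which is good evidence that they are secreting, and CD69 shows that the stimulation worked. The QC beads only tell you that the instrument can detect PE.

Don't set up fresh spleens for this. Feed the blasts with IL-2 and rerun tomorrow if you can get some 1D4B, since day seven is fine. Any fluorophore that fits your panel will do, so ask a mouse lab for anti-mouse CD107a and check the clone on the vial. Add it at the start as usual, using 1:100 if it's the same product or trying 1:50 to 1:200 if it isn't. Include unstimulated and PMA/ionophore wild types alongside the target conditions.

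If you want confirmation today, fix and permeabilise a few blasts and stain with the borrowed antibody, alongside some of next door's PBMCs. Both are full of intracellular LAMP1, so bright human cells and dim or negative mouse cells would settle it. If the PBMCs are negative too, that vial has a problem of its own. I'd skip this if you can find 1D4B, as the rerun answers the question anyway.

If nobody has any, order it now and keep the cells split and fed, or freeze some while they're healthy. Anti-mouse CD107b (clone ABL-93) is a workable stand-in, though the shift may be smaller. Only start new spleens if delivery would push these cells beyond your usual assay window.

Today's Lamp1 data say nothing about the mutant either way, but the LDH plate is still usable, so you have a killing comparison from the morning if the mutants were on it.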